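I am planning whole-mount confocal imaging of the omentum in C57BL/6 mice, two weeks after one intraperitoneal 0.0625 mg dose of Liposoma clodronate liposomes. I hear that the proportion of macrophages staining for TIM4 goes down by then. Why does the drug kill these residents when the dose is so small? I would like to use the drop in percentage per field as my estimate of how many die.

The proportion does fall, but the killing is an inference. Death of some residents followed by replacement is the explanation I would favour. However, an influx of TIM4-negative cells around surviving residents would lower the percentage too, so your images cannot convert that percentage into deaths.

A small dose certainly can act beyond the cavity. Yours removes most Kupffer cells in a day, and the liver is restocked with cells lacking TIM4.

Add a 24-hour harvest of three or four injected mice and matching PBS controls, counting total and TIM4-positive macrophages in omentum, liver and lavage. Repeat at two weeks. Estimate absolute numbers per omentum, since the tissue and its milky spots can change size. An early loss of TIM4-positive cells would support killing, whereas steady numbers within a growing total would point to dilution. Should you extend to around eight weeks after inflammation, you will need fate mapping, as monocyte-derived omental cells acquire TIM4 by then.

For this project, collect absolute counts at both times and label the percentage as the TIM4-positive fraction.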